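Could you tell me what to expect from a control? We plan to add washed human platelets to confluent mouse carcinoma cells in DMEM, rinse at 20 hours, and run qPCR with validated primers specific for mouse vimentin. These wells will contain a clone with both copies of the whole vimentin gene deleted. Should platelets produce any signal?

You are sending an easily triggered stimulus through a fluid that may set it off early, which can weaken whatever response follows. In platelet cocultures, DMEM's calcium can blunt vimentin induction, probably by permitting activation before the platelets reach the cells. That misleads people when there is a response to underestimate.

Your clone has no vimentin gene to transcribe. The platelets may well lose some potency, but full potency would give the same answer, and your primers won't detect any human transcript they carry.

Expect no specific product, with or without platelets. Add them straight to fresh DMEM at about 2 × 10⁷/mL, rinse and harvest as planned, and run your usual reference gene to confirm that the RNA amplifies.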